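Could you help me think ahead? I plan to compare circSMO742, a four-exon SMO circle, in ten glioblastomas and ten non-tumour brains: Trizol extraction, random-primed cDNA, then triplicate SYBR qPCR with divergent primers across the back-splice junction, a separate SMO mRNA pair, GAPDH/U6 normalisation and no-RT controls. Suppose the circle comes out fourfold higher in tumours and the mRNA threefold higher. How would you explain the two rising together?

Divergent-primer PCR was developed for ordinary spliced genes, and it relies on their linear transcripts carrying each exon once, in genomic order. The primers then face away from each other on the mRNA and converge only across a back-splice. Since your circle shares all four exons with SMO mRNA, it is fair to ask whether the threefold mRNA rise is leaking into the circle assay.

That would need a linear template with a downstream exon joined to an upstream one, through tandem exon duplication, trans-splicing or template switching during reverse transcription. Your no-RT controls would miss these. However, nothing here suggests that SMO departs from the ordinary case. Glioblastomas commonly gain chromosome 7, where SMO lies, but whole extra copies preserve exon order. Trans-splicing and template switching would have to recreate this particular junction often enough to supply much of the signal, which is unlikely for a readily detected circle. A single product with the expected junction sequence, surviving RNase R while the mRNA is depleted, would be normal confirmation.

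The reverse overlap is also possible, because an mRNA pair lying wholly within those four exons would count circles too. It matters only if the circle is a substantial share of SMO RNA, and placing one primer outside those exons removes the issue.

I would read your result as a real rise in both, most likely because they come from the same pre-mRNA. More SMO transcription, whether from extra gene copies, greater promoter activity or a larger share of SMO-expressing cells, supplies more of each product. Fourfold versus threefold is only a 1.3-fold shift in their ratio, about 0.4 cycles, so it gives little reason to invoke increased back-splicing. Nor does the joint rise show that the circle regulates SMO. That would take a junction-specific knockdown followed by measurement of SMO mRNA and protein.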